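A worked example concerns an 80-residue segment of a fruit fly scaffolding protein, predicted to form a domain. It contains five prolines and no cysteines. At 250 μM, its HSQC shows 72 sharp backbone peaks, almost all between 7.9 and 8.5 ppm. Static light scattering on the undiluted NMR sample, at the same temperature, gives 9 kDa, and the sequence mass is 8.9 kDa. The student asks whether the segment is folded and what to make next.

A hurried report might declare that this region is disordered in the intact protein, when the data describe only the excised segment. For that segment, however, the ordinary interpretation holds.

Narrow dispersion misleads when folded molecules aggregate, so that core resonances broaden away and only flexible residues are seen. Such samples contain large particles and usually lack many peaks, and they warrant another spectrum after dilution and addition of CHAPS. Here, light scattering gives the monomer mass in the very solution used for NMR. The count agrees, since 72 of the expected 80 − 5 − 1 = 74 signals are present. There is no hidden core for detergent to uncover.

The student should therefore report the construct as largely disordered under these conditions and proceed with normal troubleshooting. Without cysteines, disulfide scrambling is excluded. The next steps are to align the sequence with its relatives, check whether either boundary cuts a predicted helix or strand, and see whether the family requires a cofactor. A longer construct, or one supplied with that cofactor, can then be assessed by a fresh HSQC.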